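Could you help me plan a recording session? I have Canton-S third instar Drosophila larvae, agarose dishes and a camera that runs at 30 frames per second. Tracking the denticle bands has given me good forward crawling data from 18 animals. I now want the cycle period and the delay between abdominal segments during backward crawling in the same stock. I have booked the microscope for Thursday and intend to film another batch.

Bring dental floss. Free larvae spend under 1% of their time reversing and seldom string more than two waves together, so another ordinary batch will give too few cycles. A filament tied around the thorax and left there induces bouts of 3–10 backward waves.

Tease out one filament and make an overhand loop. Slip it over the head of a rinsed, blotted larva, stopping ahead of the first abdominal denticle band. Tighten until it indents without cutting, then trim the ends. Practice before Thursday, because the best tightness and the success rate are not established.

Put the tied larva on thin 0.8% agarose, invert the dish, wait 30 seconds and film for 1–2 minutes. Keep straight bouts of three or more waves.

Measure A1–A7 lengths and find A7's dominant frequency, f. The period is 1/f. Where multitaper coherence with A7 is significant, divide unwrapped phase in degrees by 360f, then regress these delays on segment number. The slope's magnitude should be roughly a tenth of the period. Report the behavior as constriction-induced, since spontaneous speed may differ.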